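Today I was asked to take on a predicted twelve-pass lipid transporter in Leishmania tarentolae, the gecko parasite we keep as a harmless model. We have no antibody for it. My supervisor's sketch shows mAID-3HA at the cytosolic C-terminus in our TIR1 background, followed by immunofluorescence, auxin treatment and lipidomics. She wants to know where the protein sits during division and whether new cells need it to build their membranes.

The sketch asks one fusion to answer two questions, and I doubt it can settle the first. Suppose I see a bright Golgi spot. That could be home, or it could be where the degron detains most of the protein. Healthy cultures wouldn't distinguish these, since a minor pool at the right membrane might do the job. More clones would simply repeat the pattern.

So I'll build a plain 3HA version in parallel, changing nothing else, and base the location on its overlap with markers throughout division. Beside it I'll image the degron cells without auxin, scoring the fraction of signal in the ER and Golgi and taking long exposures for faint pools. Should they diverge, 3HA wins for now, and I'll test it by mass spectrometry of fractionated untagged parasites. The precedent is narrow, and tag size isn't a proven cause.

A displaced fusion could still handle depletion, given normal untreated behavior, efficient loss, rescue by a degron-free copy and agreement with an independent knockdown. The lipidomics needs untreated degron cells and auxin-treated parents, because tagging alone might alter lipids.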